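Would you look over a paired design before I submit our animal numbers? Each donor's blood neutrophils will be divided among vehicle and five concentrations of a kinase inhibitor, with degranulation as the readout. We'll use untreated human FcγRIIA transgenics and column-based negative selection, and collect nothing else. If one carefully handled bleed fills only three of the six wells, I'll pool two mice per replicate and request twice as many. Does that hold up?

A request based on that yield could overstate how many mice the experiment needs. Your pairing is fine, but the yield from an untreated donor may not be the most you can get. In these transgenics, depleting platelets before bleeding can give two to three times as many neutrophils per mL after negative selection. That estimate rests on thin evidence, and your columns and anticoagulant might behave differently.

Selection tends to remove whatever is attached to a captured cell, so platelet-bound neutrophils may be lost that way. It is also possible that depletion raises the number circulating. Work through the following before fixing your numbers.

1. Take untreated blood through your routine isolation. Measure total Ly6G-positive cells and the proportion positive for CD41, both before and afterward. Divide the final neutrophil count by the starting count to get recovery.

2. If recovery is poor and starting aggregates are rare, troubleshoot the columns, reagents and handling. If you can already fill six wells, stay with untreated mice.

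3. If aggregates are common and you're still short, arrange a depletion pilot. EDTA or P-selectin blockade on half of a sample is a cheaper, unproven option, provided it doesn't disturb degranulation.

4. Give pilot donors about 2 µg/g of anti-GPIbα intravenously, several hours to a day before bleeding, and give comparison donors an isotype antibody. This regimen comes from general practice and hasn't been optimized for the purpose.

5. Watch for shock or thrombosis, which are concerns with human FcγRIIA, and for bleeding. Confirm a platelet reduction above 90% using CD41.

6. Compare yield per mL, baseline activation and degranulation, including the response to your inhibitor. Note the spread in yield too, since depleted donors may vary more.

Put the check and the pilot in your application. Move to one depleted donor per replicate if that reliably fills six wells with activation and drug response unchanged, and otherwise pool as planned.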